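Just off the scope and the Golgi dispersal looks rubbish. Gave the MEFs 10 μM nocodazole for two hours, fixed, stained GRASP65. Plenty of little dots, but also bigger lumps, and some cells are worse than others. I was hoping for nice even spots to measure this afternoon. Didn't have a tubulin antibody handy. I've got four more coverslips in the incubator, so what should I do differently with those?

That sounds like incomplete dispersal, which is common at two hours. Put the coverslips on ice for 30 minutes in HEPES-buffered medium to depolymerise microtubules, then give them 33 μM nocodazole (10 μg/ml) at 37°C, using a fresh aliquot. Fix two at three hours and two at four. If they're already in drug, top it up and do the same.

Go straight into fixative without drug-free washes, because microtubules regrow within minutes. You can manage without tubulin staining, as loss of the perinuclear cluster is a decent readout. If it persists, suspect the stock.

For this afternoon, use well-dispersed cells on today's slide to set up the analysis. Even good dispersal leaves some touching mini-stacks, so choose a size and roundness cutoff and apply it throughout. Stable pairs can pass a loose cutoff. They're uncertain in MEFs, so check for spots twice the usual length and brightness, and count those as two.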